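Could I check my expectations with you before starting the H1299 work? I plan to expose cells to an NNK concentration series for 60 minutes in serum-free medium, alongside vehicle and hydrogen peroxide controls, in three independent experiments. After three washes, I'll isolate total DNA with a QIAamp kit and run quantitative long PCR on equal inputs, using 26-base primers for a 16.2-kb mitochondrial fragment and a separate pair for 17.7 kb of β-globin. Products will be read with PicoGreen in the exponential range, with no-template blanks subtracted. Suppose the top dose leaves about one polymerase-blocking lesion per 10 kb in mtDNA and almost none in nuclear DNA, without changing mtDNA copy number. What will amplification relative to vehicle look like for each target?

Your assay counts templates that the polymerase can copy from end to end. With randomly distributed lesions, that fraction is e raised to minus the mean number of lesions per fragment. Taking your frequency as per strand, a 16.2-kb template carries 1.62 lesions on average, leaving about 20% intact.

One concern is that nuclear copies of mitochondrial sequence could supply undamaged template and mask the loss. They would need both primer sites, correctly oriented across a nearly complete mitochondrial genome, whereas most are short, diverged fragments. Even an amplifiable insertion would offer a few copies per cell against hundreds or thousands of mitochondrial genomes. Raising 0.20 to 0.25 would require about 6% of the vehicle signal to be nuclear, which is implausible here.

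Column extraction also shears some long templates, but that affects treated and vehicle samples alike and cancels in the ratio, provided both amplify well.

You should therefore see mitochondrial amplification at roughly 0.20 of vehicle at the top dose, an 80% drop, with β-globin staying near 1.0. Lower doses should fall between 0.20 and 1.0 for the mitochondrial target. With copy number unchanged and readings in the exponential range, that drop reflects preferential mtDNA damage.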